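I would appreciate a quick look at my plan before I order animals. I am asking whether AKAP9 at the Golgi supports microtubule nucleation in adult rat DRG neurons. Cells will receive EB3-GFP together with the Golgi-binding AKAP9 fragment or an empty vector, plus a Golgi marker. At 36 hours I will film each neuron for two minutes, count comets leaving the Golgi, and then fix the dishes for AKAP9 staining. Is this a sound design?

Yes, go ahead with the fragment. Its effect on viability becomes a problem when neurons are followed for days to score regrowth, which calls for marked CRISPR knockout. Your experiment ends with two-minute movies at 36 hours, a readout it suits, and displacement directly addresses your question about the Golgi pool.

Image both groups at the same culture age with identical settings, applying your usual cell-health criteria. Count Golgi-derived comets per minute blind to condition, confirm displacement in the fixed dishes, and compare the groups using each rat as a replicate.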